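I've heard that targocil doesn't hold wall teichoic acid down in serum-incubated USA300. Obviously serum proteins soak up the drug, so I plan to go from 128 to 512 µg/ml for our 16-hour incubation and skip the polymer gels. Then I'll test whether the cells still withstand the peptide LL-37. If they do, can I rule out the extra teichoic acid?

Raising the dose is the usual response, but it assumes a cause that is unknown. Too little active targocil reaching its target is only one possibility, so 512 µg/ml needs its own check. Use tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml throughout, as either prevents the rise completely. Whichever drug you use, measure the polymer in equal cell numbers from starting broth, untreated serum and treated serum. Count continued LL-37 resistance against the extra polymer only if serum raises it, (treated − broth)/(serum − broth) is near zero, and viable counts hold.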